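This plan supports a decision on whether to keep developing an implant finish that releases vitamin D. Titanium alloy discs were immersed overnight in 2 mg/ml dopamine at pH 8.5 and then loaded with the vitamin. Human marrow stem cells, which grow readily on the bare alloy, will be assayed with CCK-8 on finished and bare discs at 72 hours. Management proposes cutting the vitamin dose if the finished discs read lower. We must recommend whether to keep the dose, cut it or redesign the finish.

A quick comparison would blame the vitamin for a deficit that the polydopamine beneath it can produce alone. On a surface that already supports cells, this coating strengthens attachment but slows division through contact. Expect its signal to exceed bare alloy for roughly 12 hours and fall below it over 24–72 hours, because fewer cells accumulate while each stays normally active. Other laboratories report mixed results, so we will first check the gap in a pilot.

1. Most importantly, we will add polydopamine-only discs. Comparing them with bare alloy gives the coating's effect, and comparing loaded discs with them gives the vitamin's. Any collagen-grafted version will form its own group, since grafted collagen can raise the signal. Serum is no substitute for it.
2. We will vary dopamine concentration and coating time, as dilute or brief treatments may have no detectable effect.
3. We will seed at most about 4,000 cells per well in 96-well plates, read at 6, 24, 48 and 72 hours, and divide by time-matched controls to find the crossover.
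4. We will estimate cell number from DNA and divide blank-corrected signal by it. A lower total with an unchanged ratio indicates fewer cells.
5. We will confirm slower division with EdU and, during exponential growth, calculate doubling time as elapsed time × ln 2 / ln(final count / initial count).
6. We will measure adhesion as the fraction of cells retained after inverted centrifugation at 900 g for 10–15 minutes.
7. We will expose the reagent and its colored product to cell-free coatings, repeat with an ATP assay, and test free particles on cells. Harmless particles will not rule out an effect of contact.

We will recommend a lower dose only if loaded discs fall below polydopamine-only discs. If both trail bare alloy equally, we will keep the dose and, should cell yield matter, try a lighter coating or grafted collagen. A low signal alone will not be labeled cytotoxicity.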